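Two aspartates let the membrane protease SPPL2c cut its substrates. Mutate either, and it stops stabilizing a partner protein, apparently showing that stabilization requires cutting. However, both residues also help it hold the intact partner, and a different inactive mutant still protects. Two mutations can agree simply because they inflict the same unintended damage.

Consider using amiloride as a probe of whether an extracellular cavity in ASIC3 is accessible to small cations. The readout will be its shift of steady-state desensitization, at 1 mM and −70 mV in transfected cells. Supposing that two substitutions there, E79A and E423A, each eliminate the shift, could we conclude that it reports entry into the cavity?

The glutamates stand where the aspartates stood. They are changed to prevent binding, but also help set desensitization, and either substitution displaces the drug-free midpoint by at least half a pH unit. Both might silence the readout with binding intact, leaving us to credit the cavity with something that happens elsewhere.

As with the protease, a cleaner mutant helps. The pore substitution G445C, coexpressed with wild type, spares the baseline yet removes most of the shift. The channel also permits a test that the protease does not, because positive voltage can drive a cationic blocker from the pore without altering any residue. At +50 mV the shift is nearly gone, although amiloride still slows desensitization. A pore contribution is therefore probable, though the site is unproved.

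Before adopting any readout, record wild type with and without drug at −70 and +50 mV, keeping calcium and internal solution constant. Evaluate midpoint, desensitization rate and the pH 7 to pH 6 current ratio individually, and retain only voltage-independent effects as candidate reporters of the cavity.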